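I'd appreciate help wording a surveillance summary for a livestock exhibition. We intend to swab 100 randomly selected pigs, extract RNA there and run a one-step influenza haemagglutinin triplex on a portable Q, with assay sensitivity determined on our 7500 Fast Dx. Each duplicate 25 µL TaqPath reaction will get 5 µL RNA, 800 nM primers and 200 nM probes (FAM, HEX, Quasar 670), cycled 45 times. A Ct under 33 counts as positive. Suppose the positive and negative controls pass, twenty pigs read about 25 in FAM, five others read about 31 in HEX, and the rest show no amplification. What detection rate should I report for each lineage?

Report 20% for the FAM lineage, 5% for the HEX lineage and no detections for the Quasar 670 lineage. Substituting the lineage names, you could write:

"Among 100 randomly selected pigs tested on site by triplex RT-PCR on a portable Q instrument (positive at Ct below 33), [FAM lineage] RNA was detected in 20 (20%; approximate 95% confidence interval 13–29%), [HEX lineage] RNA in five (5%; 2–11%) and [Quasar 670 lineage] RNA in none (0%; 0–4%)."

Because sensitivity was established on the 7500, it is reasonable to ask whether the Q's heating and optics could alter those counts. Differences between working instruments are typically around a cycle or two. The FAM samples are eight cycles inside the cutoff, and the negatives stayed flat for 45 cycles, so there are no near misses that such a shift would turn positive. The HEX samples are closest, but they still have about two cycles in hand, equivalent to roughly fourfold in template, and they are clearly separated from the flat negatives. Their signal cannot be FAM bleeding into HEX, since they come from different pigs from the FAM positives. The passing positive controls also show that the Q reads each dye.

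Overall, 25 of the 100 pigs tested positive for one of the targeted lineages.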